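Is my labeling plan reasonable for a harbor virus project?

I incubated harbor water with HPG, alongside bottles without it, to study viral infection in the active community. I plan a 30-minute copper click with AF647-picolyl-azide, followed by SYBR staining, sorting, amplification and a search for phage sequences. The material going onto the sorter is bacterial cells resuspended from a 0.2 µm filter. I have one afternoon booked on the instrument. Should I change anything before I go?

Your 30-minute reaction is a sensible choice, so keep the booking.

Reaction time becomes a concern when the objects being sorted are free virions. Each contains very little protein and sits close to the cytometer's detection limit, so ordinary labeling can leave it buried in noise. That is when it pays to react for about six hours under argon with very dilute dye.

You are sorting bacteria recovered from a filter. Although you will search the reads for phages, the instrument only has to detect the cell around them. An active cell holds far more HPG than a virion does and usually labels adequately in half an hour.

Click the HPG and no-HPG samples side by side with your normal cell protocol and fresh ascorbate. Wash, counterstain and find the cells by SYBR and scatter. Then set the AF647 threshold on the no-HPG sample, which will also show any chlorophyll fluorescence spilling into that channel. Collect the cells above the threshold and continue to amplification as planned.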